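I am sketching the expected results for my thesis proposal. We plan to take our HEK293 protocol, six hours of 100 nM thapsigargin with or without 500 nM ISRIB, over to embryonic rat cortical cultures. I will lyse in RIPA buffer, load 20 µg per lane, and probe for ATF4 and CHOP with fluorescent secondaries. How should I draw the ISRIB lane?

The prediction is being carried from one kind of cell to another. Sharing a pathway does not guarantee that each of its outputs will answer a drug in the same way. Your cell line would lead you to draw a faint ATF4 band, and then to treat a strong one as a failed experiment.

Which output resists has to be learned by measurement. In cortical cultures at your doses, ATF4 and CHOP can stay near their thapsigargin levels even while ISRIB partly restores neuronal translation. Nobody knows why, the evidence is thin, and not every lab finds it. Draw nearly full bands, and label them as a prediction to be tested.

Give the proposal the means to test it. Sketch a parallel HEK293 blot, where the same stock should block ATF4, and a cortical lane with thapsigargin plus 2 µM GSK2606414, a PERK inhibitor that should lower both proteins. Since the blot cannot tell you whether ISRIB is active in neurons, add a translation panel, using a 30-minute pulse of 50 µM homopropargylglycine in methionine-free medium at five hours. There, draw a similar partial recovery for both drugs.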